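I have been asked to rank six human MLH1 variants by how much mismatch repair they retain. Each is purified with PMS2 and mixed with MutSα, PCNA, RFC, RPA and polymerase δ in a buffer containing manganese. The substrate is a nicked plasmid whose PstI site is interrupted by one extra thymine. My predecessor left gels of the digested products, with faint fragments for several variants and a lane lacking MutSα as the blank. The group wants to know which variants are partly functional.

What could give me those fragments besides repair? PstI can nick the strand without the extra T. If MLH1-PMS2 has cut the other strand within about five nucleotides, the site falls apart uncorrected. A variant that merely nicks could therefore pass as partly functional.

Each variant needs its own tube lacking only polymerase, with MutSα and everything else present. I will calculate 100 × fragments / (fragments + full-length linear DNA), subtract that tube's value from the complete reaction, and report both. The difference is approximate, since polymerase might have repaired some of those nicked molecules. An endonuclease-dead complex should abolish this background.

I won't subtract the inherited blank. Without MutSα, the nicks are missing, and polymerase δ may restore more sites by strand displacement, making the blank too high. I will test mispair dependence with the human counterpart of yeast Msh2-Msh6(F337A), which is defective in mispair binding. Yeast Msh2-Msh6 restrains displacement, but human MutSα does not necessarily do so. Comparing the mutant with the omission will tell me whether ours does.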